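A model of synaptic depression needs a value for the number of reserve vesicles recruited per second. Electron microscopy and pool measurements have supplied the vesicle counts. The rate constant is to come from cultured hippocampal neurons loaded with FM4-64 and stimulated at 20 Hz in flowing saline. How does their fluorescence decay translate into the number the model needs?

Let N stained vesicles each fuse at rate k, shedding a fraction f of their dye before retrieval. Then dF/dt = −fkF, so the fitted constant is fk. FM4-64 clings to membranes and flow removes only dissolved dye, so f can fall below one. At f = 0.5, your recruitment estimate, Nk, is halved.

Push f toward one by recording again with about 1 mM Advasep-7 or Captisol, both dye scavengers, flowing throughout stimulation. Results vary between laboratories, so use the constant only after confirming that faster-dissociating FM2-10, also with scavenger, destains no faster.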